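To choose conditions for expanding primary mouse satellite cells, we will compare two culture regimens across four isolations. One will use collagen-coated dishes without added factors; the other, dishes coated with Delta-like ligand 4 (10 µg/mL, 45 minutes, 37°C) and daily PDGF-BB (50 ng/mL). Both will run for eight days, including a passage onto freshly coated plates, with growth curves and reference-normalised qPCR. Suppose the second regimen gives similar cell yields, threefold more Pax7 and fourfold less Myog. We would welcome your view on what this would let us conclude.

The measured RNA comes from whichever cells attach, multiply and survive passage, so the first question is what the isolate becomes. Satellite cell preparations carry some fibroblast-like cells, which PDGF-BB can stimulate. Their overgrowth could maintain total yield while diluting Myog. However, a fourfold fall by dilution alone would require them to supply about three quarters of the RNA, and Pax7 would fall with it. The threefold rise in Pax7 argues strongly against that explanation.

Cells can next be lost at attachment or passage. The Dll4 surface may retain different cells from collagen, and fused myotubes replate poorly. To triple Pax7 purely by discarding negative cells, the second regimen would have to lose roughly two thirds of the population, then make up that loss through extra growth. Similar growth curves, including across the passage, would make this an unlikely main cause. Reduced commitment is the simpler explanation, since Notch signalling sustains Pax7 and restrains myogenin.

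Finally, extraction averages over all the remaining cells, and normalisation expresses that average against reference transcripts. A drifting reference would move both targets in the same direction, so it cannot produce the twelvefold shift in the Pax7 to Myog ratio. The average does leave open whether more cells express Pax7 or each cell expresses more, which immunostaining would resolve.

The result would support concluding that the Dll4 and PDGF-BB regimen maintains a less differentiated, more progenitor-like expression profile over eight days, with no evident cost in cell yield. It would be the reasonable choice of the two for expansion with that aim. The conclusion applies to the regimen as a whole, since the contributions of Dll4, PDGF-BB and omitting collagen are not separated. Claims about retained differentiation capacity or better engraftment would need a differentiation assay after withdrawal or a transplant, respectively.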